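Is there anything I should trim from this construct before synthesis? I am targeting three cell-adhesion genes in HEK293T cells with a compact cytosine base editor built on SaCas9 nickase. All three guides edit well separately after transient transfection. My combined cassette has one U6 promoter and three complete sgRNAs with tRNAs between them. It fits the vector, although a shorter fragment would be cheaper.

A hastily trimmed cassette would lose the parts that release your guides. Leaving out tRNAs is a sensible first choice for engineered, nuclease-dead Cas12j-8 editors in HEK293T cells, where plain repeat-spacer arrays can edit about as well as single guides. Your editor uses SaCas9, however, which does not separate joined sgRNAs, so that shortcut does not carry over. Keep the tRNAs so that the cell's enzymes can cut the transcript apart. Order the cassette as drawn, and check all three sites against a mixture of your single-guide plasmids at matched DNA amounts.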